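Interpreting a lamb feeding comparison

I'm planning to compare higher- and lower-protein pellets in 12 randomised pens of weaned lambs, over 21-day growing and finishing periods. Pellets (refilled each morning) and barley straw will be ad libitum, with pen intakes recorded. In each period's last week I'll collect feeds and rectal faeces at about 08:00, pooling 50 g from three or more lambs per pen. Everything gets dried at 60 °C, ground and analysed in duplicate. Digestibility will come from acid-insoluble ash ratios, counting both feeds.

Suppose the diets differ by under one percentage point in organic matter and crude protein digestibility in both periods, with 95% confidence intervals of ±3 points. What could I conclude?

Think of the day from the lamb's side. It eats most keenly after the refill, returns for smaller meals, picks at straw and ruminates overnight. Those meals mix in the rumen and pass through over roughly one to three days, so the 08:00 faeces represent many meals. By the last week, it has also had a fortnight to adapt to the diet.

Marker concentration could still vary with the hour. At an illustrative 75% digestibility, though, hiding a three-point difference would take a marker error of roughly 12% in one diet relative to the other. With continuous feed access and the same refill and sampling times, both groups should have similar rhythms. The hour may shift the absolute values, but is unlikely to shift the comparison that much.

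The lamb also chooses its straw, which is usually much richer in acid-insoluble ash than pellets. Ignoring that would matter, but you count both feeds. Differences between sampled lambs and their pen's average intake should mostly add scatter, which your pen-level intervals already include.

After collection, the faeces can lose some ammonia at 60 °C. Most faecal nitrogen is bound in microbial and undigested material, however, and the diets would need to differ in their losses by roughly a tenth of faecal nitrogen to move protein digestibility three points. That is unlikely.

You could conclude that the lower-protein pellets made no detectable difference to apparent organic matter or crude protein digestibility in either period, with differences beyond about three to four points unlikely under these conditions. Report the intervals, since smaller effects remain possible, including the slight rise in apparent protein digestibility expected when extra protein dilutes endogenous losses. Similar percentages would still mean less protein digested on the lower-protein diet at equal intake, so its adequacy needs to be judged from growth and intake.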